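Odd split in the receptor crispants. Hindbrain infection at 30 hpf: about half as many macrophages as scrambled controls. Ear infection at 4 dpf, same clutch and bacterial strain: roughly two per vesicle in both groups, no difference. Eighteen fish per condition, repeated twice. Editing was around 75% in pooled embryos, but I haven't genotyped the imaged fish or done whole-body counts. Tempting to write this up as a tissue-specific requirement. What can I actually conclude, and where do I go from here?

You can conclude that crispants have fewer macrophages at the infected hindbrain at 30 hpf, but not that the requirement is tissue specific. At 4 dpf, macrophages tend to gather around the vesicle and enter less readily, so inside counts can hide a defect. Site is also confounded with age, and crispants may have fewer macrophages overall.

- First, recount any saved images, including a fixed band around the vesicle. Set its width where infected control density falls to that of PBS-injected ears.
- Two per vesicle may just be baseline. If controls don't exceed PBS even with the band, raise the dose and sample at 3 and 6 hours.
- Count whole-body macrophages at both ages. A matching early deficit would suggest delayed development.
- Infect both sites at 3 dpf, when inside counts work, with PBS controls.
- Genotype the imaged fish, and confirm with independent guides or a stable mutant.

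Claim tissue specificity only if a genotype by site interaction holds across about three clutches.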